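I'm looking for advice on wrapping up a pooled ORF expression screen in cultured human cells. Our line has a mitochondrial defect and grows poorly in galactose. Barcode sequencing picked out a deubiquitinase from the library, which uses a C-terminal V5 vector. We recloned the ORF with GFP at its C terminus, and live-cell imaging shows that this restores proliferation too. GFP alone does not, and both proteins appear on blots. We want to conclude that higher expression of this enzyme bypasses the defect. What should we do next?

Your priority is to express the enzyme with its own stop codon and nothing attached. Libraries like yours omit the stop so that translation continues through a linker into V5. Your GFP construct extends the same end. If disturbing that end produces the rescue, both would succeed while extra native enzyme might have no effect. Blots, GFP alone and even an early-stop control would miss this.

First, sequence the two ORF–vector boundaries of the library clone. Check the start, translate until the first stop, and write down every missing or additional residue, including the linker.

Second, place the complete wild-type coding sequence, stop included, in the library backbone. Follow its expression with an antibody against the enzyme itself.

Third, image cells carrying this construct, the V5 clone, the GFP fusion or empty vector in one plate with one batch of galactose medium. If the untagged enzyme restores growth comparably, your conclusion is supported.

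Fourth, if it does not, retain the hit. Remake the precise library product and a full-length version with an unrelated tail, using the same promoter and 3′ UTR as the untagged construct.

Fifth, read the pattern. Two successful variants point to a changed terminus, regardless of the tail. If only the library version works, examine its extension separately from any missing residues. If the remade version fails, look for other differences in the original clone, including regulatory sequences.

Sixth, put an established catalytic substitution into the original clone and a rebuilt construct that rescues. If growth is lost while protein abundance holds, enzyme activity is also necessary.

There is too little evidence to say how common this is, so your own comparison must decide. An altered end could affect turnover, regulation or binding partners. Until the untagged result is in, attribute rescue specifically to the two fusion proteins.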